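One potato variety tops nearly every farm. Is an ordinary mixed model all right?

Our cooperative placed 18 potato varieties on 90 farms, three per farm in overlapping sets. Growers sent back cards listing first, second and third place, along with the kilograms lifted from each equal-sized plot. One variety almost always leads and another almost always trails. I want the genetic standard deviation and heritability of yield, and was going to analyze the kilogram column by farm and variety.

Best answer: Yes, use the ordinary model, because you have a harvest weight for every plot.

Constant leaders and trailers cause trouble when placings are the only data. A placing does not show the winning margin, so such varieties get very uncertain scores and barely count in an inverse-variance weighted analysis. That pulls the genetic SD down, particularly when it is around double the residual SD or higher and farms are few. Your kilograms record the margin directly, however often a variety wins.

Fit yield = intercept + farm + variety + error by REML, treating farms as blocks and varieties as random. Inspect the residuals for recording mistakes and unequal spread, as you normally would, and keep all 18 varieties. The square root of the variety component is your genetic SD in kilograms per plot. Next, average the prediction error variances of all pairwise variety differences to get v, and compute Cullis heritability as 1 − v/(2 × genetic variance). Give an interval for the SD, since 18 varieties are a modest sample.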